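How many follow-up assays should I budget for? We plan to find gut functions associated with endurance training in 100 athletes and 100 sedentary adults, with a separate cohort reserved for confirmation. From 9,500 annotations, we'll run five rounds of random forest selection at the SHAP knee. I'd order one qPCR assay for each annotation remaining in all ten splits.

Overfitted hits are the standard concern, but your separate cohort is there to catch them. Your budget, though, hangs on a count of unanimous decisions. Such counts fall whenever rankings are erratic, however much signal exists, and overlapping predictors can keep accuracy high throughout.

If training-related annotations take turns missing the knee, you could budget for almost no assays and leave good candidates untested.

Hold the order until you know how much the count depends on the method. Gini importance, normalised and averaged over 20 forests per training set, can give a larger, more repeatable consensus than SHAP at similar AUC. This hasn't held in every lab, so try both on identical splits and compare selection frequencies. Save each round too, because if athletes are easy to recognise, pruning can drop informative functions without denting accuracy. Revisit earlier rounds if the best one leaves only a few, check that the unanimous count levels off as splits are added, and budget from that list.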